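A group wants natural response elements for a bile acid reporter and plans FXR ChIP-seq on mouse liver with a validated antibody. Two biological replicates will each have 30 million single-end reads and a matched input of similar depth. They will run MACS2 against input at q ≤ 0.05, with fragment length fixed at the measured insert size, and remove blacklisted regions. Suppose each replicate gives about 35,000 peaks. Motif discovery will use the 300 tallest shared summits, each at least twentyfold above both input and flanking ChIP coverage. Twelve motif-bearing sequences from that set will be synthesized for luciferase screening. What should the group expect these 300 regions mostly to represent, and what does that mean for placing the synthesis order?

About 35,000 peaks per replicate is a large set, but plausible for an abundant nuclear receptor in liver. The weak end may include incidental contacts with open chromatin. The order, however, depends on fewer than one percent of those peaks, all shared between replicates, so the exact significance cutoff hardly matters.

Choosing the tallest peaks does make me think about collapsed repeats and copy number artifacts. Those should also be tall in the matched input, and blacklist removal plus twentyfold enrichment should exclude nearly all of them. Highly transcribed liver genes can stick nonspecifically in immunoprecipitations in a way that input misses. That usually gives broad or modest enrichment, though, and would rarely produce a summit twentyfold above its own flanks.

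MACS2 suits a factor that binds at discrete sites in a mammalian genome with a comparable input, and this experiment fits that description. Single-end reads are adequate with the fragment length measured, and 30 million is ample for strong sites. Antibody cross-reaction would reproduce across replicates, but the antibody is validated and nothing here suggests it.

Some real peaks could reflect FXR tethered through other liver factors. Choosing motif-bearing sequences largely deals with that. I expect the leading motif to be the FXR/RXR inverted repeat with a one-base spacer, often near sites for other liver regulators. Occupancy does not guarantee bile acid induction in a plasmid, but finding out which sequences respond is the purpose of screening twelve.

I would expect these 300 regions to be mostly real, strongly occupied FXR sites in liver enhancers and promoters, and I would place the order as planned without further control sequencing. While choosing the twelve, I would simply confirm in the motif output that the inverted repeat is concentrated near the summits, and take clear, central matches with their native flanks. I am highly confident about what the regions represent, and reasonably confident that several of the twelve will respond well enough to build a reporter.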